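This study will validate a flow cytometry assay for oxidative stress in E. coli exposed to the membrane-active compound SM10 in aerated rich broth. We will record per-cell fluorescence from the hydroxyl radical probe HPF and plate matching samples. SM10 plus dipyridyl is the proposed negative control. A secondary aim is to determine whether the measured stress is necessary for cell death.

We will not presume that this control is negative. In at least one aerobic E. coli strain, dipyridyl amplifies SM10's HPF signal, DNA damage and lethality without reducing counts alone. Because reports vary between laboratories, we will test SM10 and solvent with 0, 250 and 500 µM dipyridyl. Absent rescue will be scored as inconclusive unless fluorescence reaches baseline. Necessity will be judged from chelator-free killing in air versus verified anaerobic conditions. If dipyridyl increases death or fails to reduce fluorescence, we will drop it as the negative control.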